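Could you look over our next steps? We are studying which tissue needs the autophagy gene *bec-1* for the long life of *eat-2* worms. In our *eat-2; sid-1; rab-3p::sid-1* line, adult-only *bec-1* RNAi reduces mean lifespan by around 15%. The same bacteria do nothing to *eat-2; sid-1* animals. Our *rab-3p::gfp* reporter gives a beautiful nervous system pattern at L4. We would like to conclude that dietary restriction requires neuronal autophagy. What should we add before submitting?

Your priority is to find out whether the old worms also silence *bec-1* in the intestine. The *rab-3* promoter can gain activity there from approximately day 5 of adulthood, which neither L4 images nor transgene-free controls would detect. Losing gut autophagy can cost dietary-restricted worms roughly a tenth to a fifth of their lifespan, enough to cover your whole effect. That explanation is unproven, and constructs may differ, so test yours.

1. Image the reporter on adult days 1, 5 and 10 beside age-matched nontransgenic worms.
2. Feed your actual strain *elt-2*, *bli-3* and *unc-112* RNAi to probe intestine, hypodermis and muscle. Include RNAi-competent and unrescued controls.
3. Measure fluorescent reporter silencing inside and outside neurons in aged adults. This matters most, since developmental phenotypes can miss late leakage.
4. Knock down *bec-1* in *eat-2; rde-1; nhx-2p::rde-1* animals. Similar shortening leaves the gut as a possible explanation, while none despite verified knockdown favors neurons.

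Until then, write that *bec-1* is required in transgene-expressing cells, which may include the aging intestine.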